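Petals from buds dosed daily with potassium iodide stain more brightly for superoxide, although the treatment is meant just to remove hydrogen peroxide. Nobody knows why, and changes in cell shape could belong to either oxidant.

My other reading concerned bafilomycin, used to catch proteins arriving in lysosomes. It also inhibits acidification of the Golgi, probably stranding some cargo there and disguising its destination. The common thread is an unplanned second effect.

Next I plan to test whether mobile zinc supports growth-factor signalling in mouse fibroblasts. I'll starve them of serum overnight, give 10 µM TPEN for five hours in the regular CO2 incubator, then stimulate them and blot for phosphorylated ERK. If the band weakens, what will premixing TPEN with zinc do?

I have one intervention standing for one cause, so effects on its neighbours will be misfiled. Copper takes superoxide's place, though here the link is known chemistry. If copper supports signalling, I'll overestimate zinc's contribution.

Premixing should restore the band regardless of which metal was lost. Given oxygen, TPEN removes securely bound Cu(I) by holding it as Cu(II), and slowly dissociating zinc keeps copper out. I'll therefore add lanes for 10 µM PSP-2, which enters cells and binds Cu(I) selectively, and for its equimolar Cu(I) complex, checking viability and metal levels. If empty PSP-2 weakens the band and the complex doesn't, I can't attribute TPEN's effect to zinc.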